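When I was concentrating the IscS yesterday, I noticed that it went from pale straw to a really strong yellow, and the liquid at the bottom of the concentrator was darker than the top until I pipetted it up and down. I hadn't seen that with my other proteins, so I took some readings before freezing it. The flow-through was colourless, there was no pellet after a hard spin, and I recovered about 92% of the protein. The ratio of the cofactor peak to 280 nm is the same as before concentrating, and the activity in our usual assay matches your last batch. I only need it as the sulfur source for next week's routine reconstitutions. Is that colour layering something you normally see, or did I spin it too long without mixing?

That layering is normal, and you didn't spin it too long in any way that matters. Protein builds up near the membrane during a spin, and the denser solution settles at the bottom of the concentrator. Your other proteins almost certainly do the same, but IscS lets you see it because its bound PLP is yellow. The change from straw to strong yellow is simply more enzyme in less volume.

Your readings cover what could have gone wrong. The colourless flow-through and unchanged absorbance ratio show that the cofactor stayed bound, the lack of a pellet and 92% recovery argue against meaningful aggregation, and the matching activity shows that the enzyme works. I'd use it next week without further checks or extra PLP.

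Keep it at -80 °C, thaw an aliquot on the day, and mix gently before pipetting, because freezing and thawing can also leave a gradient. Use the concentration measured after mixing to work out your usual dose. If you froze it in one tube, divide it into single-use portions at the first thaw.

Next time, pause every five to ten minutes to pipette it gently up and down, which speeds filtration and keeps the bottom layer from getting concentrated enough to precipitate.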